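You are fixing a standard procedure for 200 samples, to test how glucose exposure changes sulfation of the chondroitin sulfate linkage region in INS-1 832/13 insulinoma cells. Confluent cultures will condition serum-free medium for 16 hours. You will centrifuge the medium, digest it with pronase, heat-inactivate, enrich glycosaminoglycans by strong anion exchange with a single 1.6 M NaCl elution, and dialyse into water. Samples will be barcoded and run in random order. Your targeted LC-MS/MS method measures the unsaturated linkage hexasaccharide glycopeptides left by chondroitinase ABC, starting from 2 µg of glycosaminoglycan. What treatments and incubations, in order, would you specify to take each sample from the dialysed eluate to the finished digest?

A single 1.6 M salt elution gives us nearly every polyanion in the medium, so alongside chondroitin sulfate we should expect heparan sulfate, perhaps hyaluronan, and nucleic acids. Dialysis removes the salt but keeps those polymers, and we need to ask which deserve a step repeated 200 times.

Heparan sulfate resists chondroitinase ABC and won't generate our target glycopeptides, so heparinases add little to a comparison of sulfation proportions. Any hyaluronan products have different masses, while testicular hyaluronidase would attack chondroitin sulfate itself. Pronase has already been heated and largely separated away. We also need the peptide attached and the sulfates intact, which rules out alkaline release and calls for chondroitinase free of protease and sulfatase activity.

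Nucleic acids are harder to dismiss. Confluent cells held without serum for 16 hours can release DNA and RNA, and glucose may change how many cells die. Centrifugation won't remove the soluble material. It could inflate a dye-based estimate of our 2 µg and interfere with digestion or ionisation, pushing minor sulfated forms below detection. Random run order cannot correct a contaminant that tracks treatment. A nuclease is cheap, provided we remove its fragments before measuring glycosaminoglycan, and filtration must come while the chains are still long enough to be retained.

Incubate with Benzonase (50 U/mL) in 50 mM Tris, 2 mM MgCl₂, pH 8, for two hours at 37 °C. Exchange into water on 3 kDa filters, quantify glycosaminoglycan and dry 2 µg. Digest with 10 mU high-purity chondroitinase ABC in 50 mM ammonium acetate, pH 8, overnight at 37 °C, then stop at 95 °C for five minutes. Nucleic acid interference is unproven, but plausible enough to justify the step.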